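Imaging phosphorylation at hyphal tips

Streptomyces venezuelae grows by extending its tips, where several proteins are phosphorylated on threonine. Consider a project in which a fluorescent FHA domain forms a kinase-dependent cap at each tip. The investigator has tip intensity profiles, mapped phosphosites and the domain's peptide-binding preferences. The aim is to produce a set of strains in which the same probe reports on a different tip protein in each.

Moving the preferred motif from protein to protein is an unreliable way to build such a set. The original target may retain the probe through a surface outside the phosphopeptide, while the recipient remains undetected despite being phosphorylated. One substrate may also dominate simply by presenting the most accessible phosphothreonine.

Begin by assigning the cap with individual threonine-to-alanine mutants, checking hyphal shape in the working medium. Compare domains of differing specificity, as convergence on one substrate suggests availability.

The main task is to locate and test additional contacts. Predict complexes with each entire phosphoprotein, and use interfaces and predicted aligned errors to find contacts exclusive to the recruiter. Docking confidence alone may not distinguish it. Measure caps after altering the substrate surface, the opposing probe surface, and both. Dimming is informative only when phosphorylation and probe levels hold steady and aggregates are absent.

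Surface grafting and domain screening, in strains lacking the original site, remain unproven. Any new cap must require the kinase and the intended threonine. This reasoning rests on narrow evidence from other bacteria and needs these checks in hyphae.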